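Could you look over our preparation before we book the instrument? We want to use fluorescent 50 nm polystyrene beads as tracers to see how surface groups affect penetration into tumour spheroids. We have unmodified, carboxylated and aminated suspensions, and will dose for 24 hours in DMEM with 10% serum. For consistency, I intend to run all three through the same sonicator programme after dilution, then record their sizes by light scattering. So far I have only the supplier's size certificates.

Aim for equally good dispersions, even if that takes different handling. A shared sonication programme can aggregate aminated beads in serum-containing medium while leaving the others well dispersed. Clusters may penetrate less readily, which you would mistake for a surface effect. This is not established for your medium, so I would plan the session as follows.

Begin by sizing the stocks in water. Those with a polydispersity index (PDI) below roughly 0.08 have little need of breaking up.

Next, dilute each into complete DMEM and compare a vortexed portion with a sonicated portion immediately, including a medium-only reading. Adopt the mildest handling that repeatedly gives a main peak near the bead size and a PDI of about 0.2 or below. For the aminated tracer, expect that to be vortexing, even if its zeta potential is nearly zero. Should neither treatment work, revisit the medium, concentration and stock.

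Confirm mostly single beads by electron microscopy. Finally, size the suspensions again after 24 hours at 37°C. Aminated beads can drift during incubation, so mix them last and interpret late images with that in mind.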